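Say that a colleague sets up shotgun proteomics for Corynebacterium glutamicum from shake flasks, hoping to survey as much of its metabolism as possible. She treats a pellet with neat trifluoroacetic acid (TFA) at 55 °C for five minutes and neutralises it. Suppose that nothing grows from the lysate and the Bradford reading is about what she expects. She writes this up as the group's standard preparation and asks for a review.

The usual way to approve a lysis is to show dead cells and sufficient protein, but neither tells you how many peptides will be identified. A bacterial TFA lysate can pass both tests and still give much poorer coverage than a bead-beaten one. For C. glutamicum the question is open, and her draft needs one more experiment.

She should take a single flask and prepare matched pellets, ideally three for each workflow. Half go through her present procedure. The rest each go into 500 µL of unheated, buffered 8 M urea with 0.1 mm silica beads, for three 45-second bursts at 6.5 m/s separated by 90-second pauses. After 5 minutes at 10,000 × g, she should collect the supernatants, and plate to confirm inactivation as before.

Once both sets are digested and desalted, she should run the same peptide mass under one acquisition method and count identified peptides without match-between-runs.

Approve the draft if the counts are on a par. If the acid gives distinctly fewer, make bead-beating the group's standard.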